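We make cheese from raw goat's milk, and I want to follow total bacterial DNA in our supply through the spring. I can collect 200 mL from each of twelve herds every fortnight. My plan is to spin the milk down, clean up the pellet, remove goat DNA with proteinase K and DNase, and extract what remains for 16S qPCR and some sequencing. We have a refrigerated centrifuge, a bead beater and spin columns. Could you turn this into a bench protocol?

Make one change: add EDTA before the first spin. Untreated milk packs casein into a clot around the cells, and residual casein probably hinders proteinase K. Briefly treating the pellet with EDTA is not equivalent, even with enough chelator on paper. In cow's milk, expect that order to give three- to fourfold less 16S signal.

1. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM EDTA.
2. Spin at 13,000 × g for 20 minutes at 4 °C. The pellet should not be clotted. Remove the fat and all but 1 mL of supernatant.
3. Resuspend, spin at 16,000 × g for one minute, and keep the pellet in 100 µL.
4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Incubate for 30 minutes at 55 °C, spin at 5,000 × g for five minutes, and discard the supernatant.
5. Digest with 10 U DNase I in 100 µL magnesium-containing buffer for 20 minutes at 37 °C. Inactivate for 10 minutes at 85 °C.
6. Lyse with lysozyme and mutanolysin, then proteinase K, for 30 minutes each. Bead-beat and purify on a column.
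7. For libraries, use about 20 first-step and 10 barcoding cycles, pooling replicate reactions if yield is low.

Host depletion should reduce total DNA roughly tenfold, so judge success by 16S qPCR against blanks.

The evidence is limited and comes from cow's milk, and effects on community composition are untested. Before spring, try both EDTA orders on replicate aliquots of one goat milk, with template dilutions to detect inhibition. The signal gain is (1 + E)^ΔCt, where E is amplification efficiency and ΔCt is the late-addition Ct minus the early-addition Ct. Then keep one order all season.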